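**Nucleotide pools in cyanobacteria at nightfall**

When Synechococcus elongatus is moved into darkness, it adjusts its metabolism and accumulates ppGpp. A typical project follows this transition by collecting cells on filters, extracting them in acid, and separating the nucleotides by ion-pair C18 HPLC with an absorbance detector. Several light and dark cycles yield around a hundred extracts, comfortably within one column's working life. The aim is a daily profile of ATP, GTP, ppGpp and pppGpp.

A column good for 250 injections may split ppGpp after 30–50, so integrating only the sharp component underestimates it. Accumulated divalent metals are the likely, though unproven, cause, and solvents remove them poorly. Provided the packing tolerates it, flush with 50 mM EDTA, pH 8.0, roughly every 20–25 injections. Rinse with 5% acetonitrile before and afterwards to prevent precipitation, then re-equilibrate. Onset may differ in cyanobacterial extracts, so inspect a ppGpp standard every tenth injection. If realistic spikes remain hard to quantify despite washing, measure ppGpp and pppGpp separately by strong anion exchange.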